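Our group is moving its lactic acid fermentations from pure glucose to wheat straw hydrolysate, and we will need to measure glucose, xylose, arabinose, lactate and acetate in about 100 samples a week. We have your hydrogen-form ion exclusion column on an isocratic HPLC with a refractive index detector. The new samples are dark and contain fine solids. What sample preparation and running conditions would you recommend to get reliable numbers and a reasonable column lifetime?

Your column should suit these samples, provided you filter them and fit a hydrogen-form guard cartridge.

1. Centrifuge at 13,000 g for 10 minutes.
2. Dilute about tenfold in eluent, chill, and filter at 0.2 µm. If you neutralize with calcium, first precipitate it with sulfuric acid.
3. Pass very dark samples through polymeric reversed-phase SPE, checking spike recovery.
4. Inject 10 to 20 µL, running 5 mM sulfuric acid at 0.6 mL/min and 60 °C for a 300 × 7.8 mm column.
5. Allow about 50 minutes so furfural clears, making roughly 85 hours weekly.

Run a check standard every 15 samples, and replace the guard when pressure climbs or peaks broaden. Galactose and mannose coelute with xylose, inflating it slightly. Always measure uninoculated hydrolysate, since it already contains acetate.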